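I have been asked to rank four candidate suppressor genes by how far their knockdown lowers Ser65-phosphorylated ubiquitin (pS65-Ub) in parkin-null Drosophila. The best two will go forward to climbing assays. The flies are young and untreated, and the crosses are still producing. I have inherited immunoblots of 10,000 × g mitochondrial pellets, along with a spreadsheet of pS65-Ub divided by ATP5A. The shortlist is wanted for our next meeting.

Before ranking anything, I need a sample that contains the accumulation we hope to suppress. These pellets probably miss most of it. In parkin nulls, pS65-Ub sits on swollen, disrupted muscle mitochondria, which may leave with the debris or fragment and stay suspended. The route is unproven, but a knockdown could change its rank just by changing organelle recovery. Dividing by ATP5A cannot help, since the damaged organelles are depleted of it.

I will therefore remeasure in whole-animal lysate. For each line, I will bead-beat ten age-matched males directly in 180 µL of cold RIPA with protease and phosphatase inhibitors, then leave them on ice for 10 minutes. Only once the membranes have dissolved will I clear at 21,000 × g, for 5 minutes and again for 10. I will blot 30 µg and normalise to total protein, with Pink1 nulls to identify nonspecific bands.

The shortlist will come from each knockdown's signal relative to parkin nulls carrying a control knockdown, across independent preparations.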